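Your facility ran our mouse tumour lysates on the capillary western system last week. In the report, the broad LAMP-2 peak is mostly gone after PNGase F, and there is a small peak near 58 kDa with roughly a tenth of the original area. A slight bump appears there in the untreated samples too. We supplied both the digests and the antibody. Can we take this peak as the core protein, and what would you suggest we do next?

We wouldn't assign it as the core yet. The LAMP-2 polypeptide is about 40 to 45 kDa, and although remaining O-glycans and capillary sizing differences could put it at 58 kDa, the bump in your untreated samples raises the possibility of background.

- The peak may be nonspecific. Mouse tumours contain IgG, whose heavy chain runs near here and can bind anti-mouse or some anti-rat secondaries. A mouse-adsorbed secondary with a rat or rabbit primary should avoid this.
- It may be real core with poor detection or recovery, through reduced antibody binding, aggregation or cleanup losses. A clear increase over the untreated bump at equal loading would favour this.
- Digest buffer may be lowering the signal, since detergents and salt affect capillary runs. Matching buffers across samples controls for that.

Which clone did you supply? Rat GL2A7 can stop recognising LAMP-2 after PNGase F on conventional westerns, leaving only background. This varies between labs and may differ in capillaries, so if you used it, check by including a second antibody in the next run.

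Please send us untreated, mock-digested and digested aliquots of one or two lysates, at equal concentration and without cleanup, plus an enzyme-only blank and your buffer recipe. We suggest running each with and without primary. A peak without primary, or in the blank, is background, while signal loss in the mock points to handling or buffer.

If the peak needs both lysate and primary and grows with digestion, confirm it with a second antibody against an unglycosylated LAMP-2 region, such as the cytoplasmic tail, validated on digested protein. A conventional western, ideally including knockout lysate, is the fallback.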